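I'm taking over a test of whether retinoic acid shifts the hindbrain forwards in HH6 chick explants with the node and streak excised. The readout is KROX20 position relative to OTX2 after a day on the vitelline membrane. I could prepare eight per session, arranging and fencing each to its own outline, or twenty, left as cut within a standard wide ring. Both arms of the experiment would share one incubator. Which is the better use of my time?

Either way, I'm using a domain's location as evidence that cells changed identity. That only works if the cells haven't traded places. A partly divided tissue that keeps growing in a roomy enclosure can rearrange itself, and extra samples merely describe the rearrangement more precisely.

In the quick version, the two sides of the neural plate would be free to fold independently, meet head on and extend backwards into the excision. OTX2 often lands behind KROX20 as a result. A hindbrain lying too far forwards is exactly what I'm looking for, and I'd get it without any drug. Vehicle controls would be scrambled too, so a real shift could be buried, or a drug effect on growth mistaken for one on identity.

I'll take the eight, because closing the midline and confining the explant tightly lets it heal the right way round. For treated and control tissue alike, I'll remove surrounding yolk and saline, slide the sides together until they touch, and dot a complete barrier just outside the edge with a 250°C soldering iron. A practice session will establish how near I can go without heat damage. I'll log each orientation, and check that controls show a healed seam and OTX2 ahead of KROX20 before measuring any shift.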